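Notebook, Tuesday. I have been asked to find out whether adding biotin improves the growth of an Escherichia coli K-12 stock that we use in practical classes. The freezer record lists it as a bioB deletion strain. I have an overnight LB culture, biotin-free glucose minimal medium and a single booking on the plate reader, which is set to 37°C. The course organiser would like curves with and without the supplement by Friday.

When a bacterium makes its own vitamin, the advantage of an outside supply can depend on temperature and disappear at the growth optimum. Wild-type Staphylococcus aureus, for instance, may respond to biotin at 30°C while ignoring it at 37°C. Reports on that are mixed, so with a biotin producer I would check several temperatures myself.

Does that concern apply here? The record says bioB is deleted, and that gene encodes biotin synthase. These cells cannot make biotin, so they need it at their optimum too. There is no internal production to hide the benefit, and I will keep the booking at 37°C.

I will wash the overnight cells, dilute them heavily to limit carryover from LB, and set up replicate wells with and without biotin alongside blanks. Where there is exponential growth, I will fit ln(blank-corrected OD) against time and take ln2/slope as the doubling time. I expect sustained growth only with the supplement. If the other wells keep growing, I will look for stray biotin and verify the stock.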